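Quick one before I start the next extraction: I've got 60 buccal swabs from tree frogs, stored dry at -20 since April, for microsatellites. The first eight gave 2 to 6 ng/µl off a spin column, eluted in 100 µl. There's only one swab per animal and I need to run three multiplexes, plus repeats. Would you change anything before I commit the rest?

I'd reduce the elution volume, but nothing is wrong. You have 200 to 600 ng per swab, and a multiplex usually needs only 5 to 10 ng. At 2 µl per reaction, three multiplexes in triplicate use just 18 µl.

1. Before extracting the rest, run one multiplex on the first eight, using 2 µl in a 10 µl reaction and 30 to 35 cycles. Duplicate them to check for allelic dropout. Clean, matching peaks matter more than concentration, especially if those readings came from a NanoDrop, which is unreliable this low.
2. Put the remaining swabs straight from the freezer into lysis buffer with proteinase K, fully submerged, and digest at 56 °C for three hours to overnight. Spin the liquid out of each swab so that it all reaches the column.
3. Elute in 50 µl of warm buffer after five minutes on the membrane, which gives the poorer swabs some margin. Collect a second 50 µl separately as a reserve.
4. Work in batches of about 12 with a blank, so one mistake cannot cost you the set.

If a sample amplifies weakly, try 4 µl of template or a few more cycles, and confirm its homozygotes with a repeat. If extra template makes it worse, suspect inhibition and dilute it fivefold.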